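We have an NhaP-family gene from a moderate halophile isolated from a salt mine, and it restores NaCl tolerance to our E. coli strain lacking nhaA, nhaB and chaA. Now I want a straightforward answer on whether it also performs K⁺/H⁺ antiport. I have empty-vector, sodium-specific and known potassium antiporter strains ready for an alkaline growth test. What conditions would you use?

Leave out KCl, buffer at pH 8.0 and read OD600 after 24 hours at 37 °C. Use 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES–Tris, without NaCl, KOH or NaOH. Extra potassium lets negative controls grow at 8.0, and moving to 8.5 to stop them can stop real positives too. The evidence is limited, so check that both negatives fail, your known positive grows, and everything grows at pH 7.0. Confirm rescue in everted vesicles, or retry a failure with 87 mM KCl.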